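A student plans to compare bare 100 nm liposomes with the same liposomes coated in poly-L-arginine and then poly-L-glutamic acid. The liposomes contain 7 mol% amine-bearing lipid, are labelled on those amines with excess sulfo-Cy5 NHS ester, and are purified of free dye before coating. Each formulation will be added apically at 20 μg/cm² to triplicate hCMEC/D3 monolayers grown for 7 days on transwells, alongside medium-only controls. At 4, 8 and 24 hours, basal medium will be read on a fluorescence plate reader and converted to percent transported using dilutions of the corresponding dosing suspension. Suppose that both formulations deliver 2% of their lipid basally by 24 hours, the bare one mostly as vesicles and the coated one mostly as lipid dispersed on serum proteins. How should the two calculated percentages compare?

The plate reader measures Cy5 emission, which represents lipid mass only if each dye is equally bright in the sample and its standard. Here the standards contain intact particles, whereas one basal sample contains mostly dispersed lipid.

The main concern is self-quenching. With 7 mol% amine lipid and excess NHS ester, much of the outer leaflet's amine could carry dye. At roughly 0.65 nm² per lipid, complete labelling places dyes about 3 nm apart, well within the range of energy transfer between Cy5 molecules, with close pairs forming dark traps. Even partial labelling should leave substantial quenching, and polyarginine may add to it by clustering the anionic dyes. Diluting the dosing suspension does not relieve this, because the spacing within each vesicle stays the same. Dispersal onto serum proteins does, and protein binding can brighten Cy5 further. A loss of only half the emission in intact particles would double the apparent transport, and several-fold quenching is plausible at this density.

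Free dye could also add signal, but purification should make it minor beside this effect. Medium-only controls remove background without revealing changes in brightness. Thus, even with no transport advantage at all, the coated formulation would appear to have one.

The bare liposomes should read near 2%, since they resemble their standards, while the coated liposomes should read substantially higher, perhaps 4–10% or more as a rough estimate. Basal samples and standards should be fully solubilised in the same detergent and matched medium before reading, after confirming that this disrupts the coated particles too. Reading each dosing suspension before and after solubilisation will show the size of the quenching. With that correction, both should give about 2%, representing transported lipid label and not necessarily intact liposomes.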